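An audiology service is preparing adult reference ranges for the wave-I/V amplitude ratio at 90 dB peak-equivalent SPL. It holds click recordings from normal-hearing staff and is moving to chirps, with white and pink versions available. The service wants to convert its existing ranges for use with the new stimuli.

Most people would time-shift click responses and sum them, which preserves every region's amplitude. Yet each wave is roughly Σwₖ(1 + gₖ), where wₖ is band k's realigned contribution and gₖ its fractional change. Basal gₖ turns negative, probably because chirps stagger on- and off-frequency drive. Pink makes it more negative without raising apical gₖ, reducing wave V's benefit and especially that of the more basal wave I.

Evidence is limited, so measure gₖ = (chirp − click)/click from aligned bands, obtained by subtracting successive highpass-masked recordings of matched stimuli. Then collect separate ranges for each chirp.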